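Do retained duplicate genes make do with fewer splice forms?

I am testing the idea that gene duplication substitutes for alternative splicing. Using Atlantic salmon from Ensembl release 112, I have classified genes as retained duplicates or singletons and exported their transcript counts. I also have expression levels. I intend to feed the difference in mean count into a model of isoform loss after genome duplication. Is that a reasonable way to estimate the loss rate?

The release you chose matters, because its salmon transcript counts go no higher than ten. A technical cap is suspected, though unconfirmed, so a ten should be read as "ten or more". Whichever class is richer in isoforms would lose more of them, usually narrowing the gap and carrying that error into your loss rate.

Confirm the endpoint by tabulating the complete annotation, and check genes at ten against long reads if you can. Report the proportion of duplicates and of singletons at ten. Then take those genes out of both classes, and any background, before computing means. Your estimate now concerns only genes with nine or fewer transcripts, and the exclusion is not a proven remedy for bias.

Before fitting anything, compare the identically filtered classes by a Wilcoxon test with permutations within expression bins, both without the tens and with them tied at the top. If the verdict changes, your evolutionary conclusion hinges on uncertain counts. Even a stable difference in annotated transcripts does not prove that real isoforms were lost.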